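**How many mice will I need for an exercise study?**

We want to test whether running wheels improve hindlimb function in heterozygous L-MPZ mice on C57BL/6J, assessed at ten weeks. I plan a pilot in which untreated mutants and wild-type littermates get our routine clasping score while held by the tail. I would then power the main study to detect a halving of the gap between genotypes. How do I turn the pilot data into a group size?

First make sure the pilot can see the gap. These heterozygotes tend to keep their legs apart through 1–2 minutes of suspension and are narrower than wild types by 4–5 minutes. A routine 30-second score would probably rate both genotypes normal, leaving you with an enormous sample size or apparently nothing to treat.

I would run the pilot this way.

1. Secure ethical approval and video every mouse for six minutes without a break, unless it becomes distressed.
2. Using landmarks and frames specified beforehand, measure the angle between the hindlimbs at 1–2 and 4–5 minutes, with genotypes concealed. Make the late angle primary.
3. Compare genotype groups in each window. Do not count "rescued" animals, as there is no established boundary for a normal individual.
4. Extract clasping and angle from the first 30 seconds too. Direct comparison has not established that longer testing performs better, so see whether your colony needs it.
5. Check a late difference against motor nerve conduction and rotarod performance, with three trials of five minutes at 20 rpm.

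For 80% power at a two-sided 5% significance level, you need roughly n = 16 × (s/d)² mice per group. Here s is the standard deviation of the late angle between mice, and d is half the genotype gap. Pilot estimates are imprecise, so allow a margin.

Carry conduction and rotarod into the main study. Late closure probably reflects mild motor impairment, but more passive hanging remains possible even when those tests show deficits. A wider angle after exercise would therefore not by itself prove nerve recovery.

If the pilot groups never differ, neuropathy is not excluded, but you need another endpoint. If they differ clearly at once, use the brief measure that distinguishes them. If the gap opens only late, keep the six-minute recording and calculate your group size from the 4–5 minute angle.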